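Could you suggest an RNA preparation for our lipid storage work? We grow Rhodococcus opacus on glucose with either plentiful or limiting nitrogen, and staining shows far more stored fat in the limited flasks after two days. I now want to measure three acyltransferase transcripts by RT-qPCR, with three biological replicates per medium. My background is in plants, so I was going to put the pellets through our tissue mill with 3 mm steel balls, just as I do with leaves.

Rhodococcus cells can be opened reliably with concentrated lysozyme, even though they are wrapped in mycolic acids. Your leaf procedure would usually leave you with no RNA or damaged RNA, probably through shearing, and a brief, dilute enzyme treatment can fail too.

Pellet roughly 10 mg of wet cells and draw off every drop of medium. Suspend them in 100 µL of lysozyme at 40 mg/mL and hold them at 37 °C for 60 minutes. There is no need for SDS. Next, add the lysis buffer from a silica column kit and complete that kit's procedure. Keep the column, since finishing with TRIzol is unlikely to give intact material. Treat with DNase and include reactions lacking reverse transcriptase, as plenty of DNA can come through.

Nearly all preparations should be usable, but the evidence is limited, so confirm that both fat and lean cells give two crisp rRNA bands. Transcripts might also shift during the warm hour. Before trusting a modest nitrogen effect, compare with cells stabilized at harvest.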